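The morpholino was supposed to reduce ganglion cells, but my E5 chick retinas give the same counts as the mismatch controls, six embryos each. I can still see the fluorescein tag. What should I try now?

My best bet is that the knockdown is too weak or too patchy to show in your counts. Fluorescein tells you the morpholino is present, but not that enough reached the cytoplasm to lower the protein, and the retina grows fast enough to dilute it considerably in two or three days.

Check the target before repeating the experiment. For a translation blocker, immunostain spare sections and compare fluorescent cells with their neighbours. For a splice blocker, run RT-PCR across the targeted exon on dissected fluorescent patches. Without an antibody, you can test a translation blocker against a reporter carrying its binding site, using a red reporter to avoid the fluorescein.

If the target is down, look at how you counted. Neurofilament-M and RA4 also transiently label precursors of the other retinal neurons, even near the vitreal surface, so counting with either could hide a loss of ganglion cells. Assuming you electroporated, delivery is mosaic, and untreated cells can swamp a real effect. Score the fraction of labelled cells that are Brn3a-positive, or Islet1-positive and Prox1-negative to exclude horizontal cells. Do this in both groups, blind, using an anti-fluorescein antibody if the signal is faint. Match positions relative to the optic nerve head, because differentiation spreads outward from the centre and peripheral patches may have few ganglion cells to lose at E5. You may be able to do all this on your existing material.

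If the target is unchanged, check the morpholino against the current chick transcript, then try about 0.5 to 1 mM with a little carrier plasmid, electroporated into the optic vesicle at HH10 to 12. That puts it in place before ganglion cells start appearing around E2 to E3. Collect some embryos at 24 hours to confirm knockdown and the rest at E4, when there has been less dilution. If that fails, move to a second, non-overlapping morpholino or electroporated CRISPR.

With good knockdown and still no difference among labelled cells, the gene may be dispensable or compensated for at this stage. Six embryos per group will only reveal a fairly large effect, so use your observed variation to size the repeat before concluding that.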